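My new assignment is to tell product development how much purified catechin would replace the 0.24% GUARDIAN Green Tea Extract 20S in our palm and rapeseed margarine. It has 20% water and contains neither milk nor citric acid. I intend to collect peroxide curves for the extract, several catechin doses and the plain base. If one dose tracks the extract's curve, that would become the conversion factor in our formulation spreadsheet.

I should run the catechin series at the pH the extract produces before calculating any conversion. In our type of base, this extract pulls the water from close to pH 8 down to slightly over 4. Catechins alone are far too weakly acidic to do that. They are also more stable in acid, so my original plan would fold different storage conditions into a number meant to describe dose.

I'll check the specification, then put 12 g/L of our lot into factory water, the equivalent of 0.24% in the product. I'll read its pH beside the same water without extract. That gives me a target whether the acid comes from the leaf or the supplier.

Every catechin water phase gets adjusted to that target, along with one containing no antioxidant. Keeping the unadjusted base as well will show what acid alone does. I'll derive the factor from the matched curves and enter it in the spreadsheet with that water-phase pH as part of the replacement recipe.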